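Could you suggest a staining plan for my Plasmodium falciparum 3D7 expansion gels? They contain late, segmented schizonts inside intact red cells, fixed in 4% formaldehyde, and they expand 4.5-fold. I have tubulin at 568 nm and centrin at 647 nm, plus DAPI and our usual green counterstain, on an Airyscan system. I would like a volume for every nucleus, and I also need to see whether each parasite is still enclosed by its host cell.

Use DyLight 488 NHS ester as your green stain, and make it up in 3% BSA/PBS. This reveals the host membrane, the parasite's plasma membrane and the nuclear envelopes. Leaving BSA out seems sensible for a dye that reacts with amines, but you would mainly see protein-dense structures, however well you had blocked.

1. Return the gels to PBS, block for 30 minutes in 3% BSA, apply primaries and wash.
2. Combine 10 µg/mL dye, secondaries and DAPI in 3% BSA/PBS. Agitate gently for 2.5 hours at room temperature, protected from light.
3. Give three 10-minute PBS/Tween-20 washes, re-expand in water, and collect sections 0.2–0.3 µm apart.
4. Subtract the NHS signal from DAPI so that touching nuclei separate more cleanly. Create surfaces by automatic threshold, and look for merged, split or eroded objects.
5. Divide these DNA-based volumes by about 91 to correct for expansion.

This recipe has had little validation, so begin with two offcuts, one in each diluent. The BSA piece should show a host outline and ringed nuclei.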